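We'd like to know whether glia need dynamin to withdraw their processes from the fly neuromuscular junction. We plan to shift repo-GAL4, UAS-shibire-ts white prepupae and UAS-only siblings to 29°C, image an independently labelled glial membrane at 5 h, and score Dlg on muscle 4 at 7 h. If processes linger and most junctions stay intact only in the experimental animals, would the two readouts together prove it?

Both readouts rest on one comparison, in which a ready-made line is assumed to contribute nothing until it is put to work. When starting material already has the property being scored, the endpoint lumps that property together with whatever you did. Think of a gel that separates phosphorylated protein from unmodified protein. A substrate purified from bacteria may be partly shifted already, probably by the host's kinases, so only the rise above its starting value belongs to the reaction.

Your unmeasured starting value is the driver without shibire, and omitting it would exaggerate dynamin's role. On its own, repo-GAL4 can leave 50-70% of junctions undismantled at your time and temperature, even though UAS-only animals look close to normal. The cause hasn't been identified. Lingering glial processes accompany that arrest too, so your two observations could agree perfectly without shibire doing anything.

Set up repo-GAL4 × background strain on the same day as your other crosses. Rear everything at 18°C, shift together, and take both measurements in all three genotypes. Attribute to shibire only what exceeds the higher control. If the driver alone is badly affected, backcross it or try Gliotactin-GAL4, after measuring that line's baseline as well.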